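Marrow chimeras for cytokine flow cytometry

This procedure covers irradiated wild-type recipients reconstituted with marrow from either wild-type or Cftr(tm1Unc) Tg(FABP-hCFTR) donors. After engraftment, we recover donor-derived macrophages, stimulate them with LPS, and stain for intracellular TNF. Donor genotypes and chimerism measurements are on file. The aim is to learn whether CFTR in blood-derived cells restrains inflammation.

The usual practice is to trust donor genotyping, but this strain's macrophages express its nominally intestinal human CFTR transgene, which could conceal a phenotype.

1. Transplant null marrow lacking the rescue construct, because the transgene travels with the graft.
2. Sort donor-derived macrophages, because deficiency must hold in the cells being measured.
3. Assay their RNA for human CFTR and intact mouse Cftr, because a mouse-only test overlooks one source.
4. Repeat earlier transplants with verified donors, because normal staining in the old chimeras cannot establish that CFTR is dispensable.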